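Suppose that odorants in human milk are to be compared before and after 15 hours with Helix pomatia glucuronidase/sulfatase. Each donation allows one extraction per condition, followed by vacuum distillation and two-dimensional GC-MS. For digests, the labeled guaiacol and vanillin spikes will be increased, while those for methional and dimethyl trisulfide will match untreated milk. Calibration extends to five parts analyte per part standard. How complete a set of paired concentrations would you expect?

Model answer. The analytes have been sorted by functional group into those expected to grow and those expected to hold steady. Such sorting identifies some plausible sources of a compound, but it cannot list them all. In a poorly characterized material, prolonged treatment may free or create substances on either side of the division.

Here the two phenols have been given headroom and the two sulfur compounds have very little. Gaps are therefore a particular risk among the treated sulfur values. They would occur where increases are largest, making the surviving pairs understate the effect, and there would be no milk left for repeats.

Urine shows that the risk is real. In that fluid, the same preparation multiplies dimethyl trisulfide by roughly sixteen and methional by roughly eleven, although neither has an evident point of conjugation. What they come from is unresolved, so milk may behave similarly or quite differently. A complete set cannot be promised until its own response is known.

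Before using the donations, obtain several larger milk samples and determine the treated-to-untreated ratio for all four odorants, trying sulfur spikes at one, five and twenty-five times the untreated level. Use those ratios to set the digest spikes near 1:1 with their analytes, whatever functional groups each carries.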